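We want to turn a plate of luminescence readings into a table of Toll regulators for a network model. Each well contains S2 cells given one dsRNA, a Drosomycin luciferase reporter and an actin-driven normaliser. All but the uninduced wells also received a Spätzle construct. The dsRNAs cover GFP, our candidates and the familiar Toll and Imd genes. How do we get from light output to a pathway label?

Light output reflects promoter activity multiplied by cell number and transfection efficiency. The normaliser shares the last two factors, so R = reporter / normaliser approximately cancels them. Relative activity is then A = 100 × R(knockdown) / R(induced GFP), with uninduced GFP defining the floor.

A falls whenever a required protein is removed, whether it relays the signal or acts at the promoter. A knockdown can therefore distinguish two pathways only if just one of their responses needs that protein.

Relish fails this condition. Although it is the textbook Imd factor, Spätzle-driven Drosomycin induction in S2 cells needs it as well as Dorsal. Promoter cooperation is a possible, unproven explanation. Labelling Relish-dependent activity as Imd would thus misassign most of a Toll response.

The upstream adaptors meet the condition. Label the response Toll when MyD88 knockdown brings A near the floor and Imd knockdown leaves it near 100. The latter counts only if that dsRNA suppresses Attacin A induction by heat-killed E. coli. Genes affecting the verified response become candidate Toll regulators.

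Because findings vary among laboratories, check these premises against your own control wells before building the table.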